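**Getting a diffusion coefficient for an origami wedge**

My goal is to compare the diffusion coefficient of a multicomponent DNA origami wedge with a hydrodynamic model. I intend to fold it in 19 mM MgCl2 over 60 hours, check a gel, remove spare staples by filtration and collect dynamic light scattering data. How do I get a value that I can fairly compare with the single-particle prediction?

**Best answer:** Change the fold first. Aggregates survive staple removal and scatter disproportionately, making diffusion look too slow. For several comparable designs, 60-hour ramps give many more of them than short programs, with similar monomer yield. Check your wedge accordingly.

Cool a sample from 67 °C, one degree per half hour, and identify the steps where 350 nm scattering jumps. Denature fresh mixture at 67 °C for 15 minutes, anneal through only those steps at 30–60 minutes each, and chill rapidly to 4 °C. Measure diffusion once gel and electron microscopy confirm single, well-formed wedges.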